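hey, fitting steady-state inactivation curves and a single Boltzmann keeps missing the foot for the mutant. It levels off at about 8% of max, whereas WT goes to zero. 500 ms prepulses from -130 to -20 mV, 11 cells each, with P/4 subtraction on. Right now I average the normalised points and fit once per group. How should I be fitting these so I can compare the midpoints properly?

Fit each cell separately with a Boltzmann that has a free plateau, then compare the fitted midpoints between groups. A standard Boltzmann is forced to zero, so it distorts both midpoint and slope to accommodate your 8%. Averaging first also flattens the curve and hides the cell-to-cell variation you need for statistics.

1. Fit I(V) = Imax × [C + (1 - C) / (1 + exp((V - Vhalf) / k))], where C is the non-inactivating fraction and k is positive. Leave Imax free so that one noisy point doesn't set the scale. Start with C at 0.05, k at 6 mV and Vhalf estimated by eye.

2. Use the same model for WT, allowing C to go slightly negative so that noise doesn't bias it upwards. Vhalf is then the midpoint of the inactivating component in both groups.

3. Check that each cell reaches both plateaus and that the residuals show no pattern. Only try a double Boltzmann if there is a reproducible shoulder.

4. Compare Vhalf with Welch's t-test, using 11 cells per group, and report the difference with its 95% confidence interval. Report k and C too, and keep the averaged points for the figure.

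The foot is probably real incomplete inactivation, given that WT reaches zero under the same protocol. Look for sustained current at the end of the depolarised prepulses in your existing traces. If the mutant currents are much smaller, though, a fixed leak residual or peak-picking on noise could give you 8%. Plot C against peak amplitude: an artefact should shrink in cells with larger currents. Subtracting traces recorded in a selective blocker is the firmer test.

The mutant could also simply inactivate too slowly to finish in 500 ms. Try 2 to 5 s prepulses in a few cells of each group, with longer recovery between sweeps. If the foot shrinks, describe your present curves as availability after 500 ms.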